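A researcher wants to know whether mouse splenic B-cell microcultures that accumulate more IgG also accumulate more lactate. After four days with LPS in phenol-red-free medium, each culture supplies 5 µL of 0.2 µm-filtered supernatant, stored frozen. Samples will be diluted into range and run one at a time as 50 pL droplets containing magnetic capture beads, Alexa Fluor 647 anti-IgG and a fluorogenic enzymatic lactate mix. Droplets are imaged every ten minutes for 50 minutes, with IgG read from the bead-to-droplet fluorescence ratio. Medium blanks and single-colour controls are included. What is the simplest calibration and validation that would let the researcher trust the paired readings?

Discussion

Start with what each droplet contains. The cells were filtered out, so IgG and lactate are fixed quantities, and the 50-minute time course reflects only binding and enzyme chemistry. There is no secretion rate to reconstruct. Standards of known concentration therefore mimic the samples well, provided both are read at the same interval after mixing.

Next consider dye escape. Fluorogenic products such as resorufin can move between droplets, which would blur differences between neighbours. Here each run contains one supernatant, so neighbouring droplets are equivalent, and any loss into the oil also affects standards run under the same conditions. No separate leakage experiment is needed.

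The bead ratio could also mislead, because excess IgG saturates the beads and ties up detection antibody in solution, making a high concentration look low. Dilution into range addresses this, and agreement between two dilutions will confirm it. Finally, one assay might influence the other and manufacture a correlation. Single-colour controls cover spectral bleed, while chemical interference can be revealed within the calibration by varying the analytes independently. Culture components that pass the filter, including released lactate dehydrogenase, should matter little after dilution and would show up as poor recovery.

The plan is therefore to prepare about six levels each of mouse IgG and lactate in equally diluted culture medium, and run them as droplets with the complete reagent mix. Combine the two series in shuffled order, including the high-low and low-high pairings, so that each signal can be seen to follow only its own analyte. Choose one frame where bead binding has settled and the lactate standards remain well separated. Then validate with pooled supernatant at two dilutions and with a known spike of both analytes, accepting agreement and recovery within about 20 percent.

If those pass, I would be confident in the paired readings. Average the droplets from each sample, convert to concentrations, and calculate the correlation with one point per culture.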